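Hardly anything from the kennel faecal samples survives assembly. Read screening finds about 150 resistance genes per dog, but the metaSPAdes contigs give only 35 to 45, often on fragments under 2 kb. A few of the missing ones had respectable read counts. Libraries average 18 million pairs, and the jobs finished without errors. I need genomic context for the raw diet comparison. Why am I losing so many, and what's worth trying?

Most are probably too thinly covered to assemble. A few reads can detect a gene, but assembly needs roughly 5 to 10 times coverage. Map reads to the missing genes and inspect depth and breadth to separate three causes:

- Low, scattered coverage means insufficient depth. Co-assemble related samples with MEGAHIT, then map each dog back, remembering that pooled contigs can mix strains.
- High counts on one segment, or across similar alleles, mean the 150 is inflated. CARD can also list partial copies under separate names (in v3.1.4, OXA-33 and OXA-140 are shortened OXA-4), so align the missing references to your contigs to see whether they assembled under the full-length allele's name. Cluster references at 90% identity, require 80% breadth and use the same database for reads and contigs.
- Deep, complete coverage suggests repeats or multiple genetic backgrounds are breaking the assembly. This is my bet for your well-covered losses and many short fragments. Allow partial hits at contig ends, then search the assembly graph in Bandage.

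For context around mobile genes, long reads are the best investment, because more short reads won't bridge insertion sequences. I'd try Nanopore on three or four dogs per diet, with gently extracted DNA and about 10 to 20 Gb each. If you mainly care about ESBL or AmpC genes, plating on cefotaxime MacConkey and sequencing isolates is cheaper and more sensitive.

Keep the diet comparison itself on filtered read counts, since assembly success depends on abundance, and use the contigs to describe context where you have it.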